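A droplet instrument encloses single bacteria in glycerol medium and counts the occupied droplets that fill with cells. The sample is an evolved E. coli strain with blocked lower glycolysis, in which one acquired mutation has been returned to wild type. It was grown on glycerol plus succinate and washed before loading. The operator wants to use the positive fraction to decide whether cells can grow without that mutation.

Suppose new mutants that restore glycerol growth start at a ratio r to true revertants. With a growth rate advantage s during a preculture lasting t, that ratio becomes R = r × exp(st). Washing leaves R unchanged, so roughly R/(1 + R) of occupied droplets score positive even if no true revertant can grow.

The strongest remedy is therefore to shrink s by replacing the preculture's glycerol with xylose, keeping the succinate. Because a substitute might also favor these mutants, compare independent precultures in both media and sequence the whole reverted gene from positives.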